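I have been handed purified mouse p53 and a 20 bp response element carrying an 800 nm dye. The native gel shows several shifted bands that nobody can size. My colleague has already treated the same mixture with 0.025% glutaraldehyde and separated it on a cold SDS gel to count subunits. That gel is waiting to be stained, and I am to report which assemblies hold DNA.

A hasty report would call this gel uninformative about DNA, assuming that SDS strips off a duplex with which glutaraldehyde barely reacts. Yet mildly fixed p53 carries short duplexes through a cold run. I should expect fluorescence at the tetramer, near 260 kDa, and more faintly at double and triple tetramers.

I will scan at 800 nm first, stain for protein, and overlay the images. Position gives me each assembly's approximate size, and dye tells me it carries DNA. A binding-defective mutant should give a ladder without dye. Since the retained fraction is unknown, I won't calculate affinities.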